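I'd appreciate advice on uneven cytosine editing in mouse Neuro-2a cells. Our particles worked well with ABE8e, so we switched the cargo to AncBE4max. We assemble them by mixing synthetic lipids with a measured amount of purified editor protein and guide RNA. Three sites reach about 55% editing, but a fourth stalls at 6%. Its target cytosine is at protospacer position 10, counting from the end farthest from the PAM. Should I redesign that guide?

Redesigning the guide is the right next move. A cargo swap can cause a hidden shortage when producer cells must translate the editor as a fusion with natively encoded MLV Gag. You load purified protein into lipids, so there is no Gag to recode. Your three good sites also show that active editor reaches the nucleus.

AncBE4max works best at roughly positions 4 to 8, which leaves your cytosine outside its main window.

1. Look for guides with an NGG PAM that place the target within that window. Check for bystander cytosines and likely off-target sites.
2. Formulate each candidate with the same protein batch, guide ratio and lipid amount.
3. Run a short dose series, including the old guide, a successful guide and untreated cells.
4. Sequence independent replicates, and compare intended edits, bystander edits and indels at equal doses.

Keep the guide that gives the most clean product. If no suitable NGG PAM exists, try an editor whose Cas9 recognizes a PAM at the right distance.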